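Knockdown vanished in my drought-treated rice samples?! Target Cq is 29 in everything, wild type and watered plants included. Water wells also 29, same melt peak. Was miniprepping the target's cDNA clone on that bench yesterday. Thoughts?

This is almost certainly contamination from yesterday's miniprep. The water wells give the same Cq and melt peak as the samples, so the run tells you nothing about knockdown, and your lines may be fine. Such a uniform 29 points to plasmid in something shared, most likely the water, primers or master mix, or the pipette that dispensed them.

I'd do the following:

- Discard the open water, working primers and mix aliquot. Wipe the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes and rinse, because ethanol won't destroy DNA.
- Set up elsewhere with unopened reagents, filter tips and pipettes that haven't handled the clone.
- Before using more samples, run a small plate with water controls for the old and new reagents (save a little of the old for this), plus a previously good wild-type cDNA, today's wild-type cDNA and its no-RT control.

If the new water wells are blank and the no-RT is clean, rerun the experiment from your existing cDNA. If the no-RT still amplifies, plasmid or genomic DNA is in the RNA or RT reagents, so DNase-treat the RNA and remake the cDNA with fresh reagents. Remake it too if the cDNA tubes were open on that bench. If the new water wells still come up, replace the primer stocks.

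Check your reference gene and earlier wild-type Cqs as well. Contamination can't push a Cq later, so if wild type normally reads around 24, you also have a cDNA or reaction problem. A late reference gene would support that. If the target normally sits near 29 or later, the background has simply masked it.

Primer dimer is the less likely alternative, and you can dismiss it if the peak matches your usual product in earlier runs. Should the plasmid signal persist, move one primer into a UTR region absent from the clone. UNG won't help here, as plasmid contains no uracil.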